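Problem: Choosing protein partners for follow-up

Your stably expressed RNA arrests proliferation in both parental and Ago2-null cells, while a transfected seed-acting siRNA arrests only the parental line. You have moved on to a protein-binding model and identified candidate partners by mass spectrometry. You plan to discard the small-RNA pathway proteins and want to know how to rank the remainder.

Before filtering the list, test whether the knockout rescues a seed-acting control that is stably expressed like your RNA. Expressed shRNAs can remain effective in Ago2-null cells that no longer respond to transfected siRNA, plausibly through other Argonautes. Your filter could therefore remove the proteins responsible.

Introduce at least two validated seed-acting shRNAs and a scrambled control into both lines. Keep the vector, selection and timing comparable, confirm expression, and score arrest against the appropriate negative control in each line.

- If the shRNAs lose their effect and your RNA keeps its own, you have grounds to rank RNA interference (RNAi) factors lower.
- If the shRNAs still cause arrest, keep those factors, since RNAi is neither excluded nor established. Remove additional Argonautes, retest the controls and measure Ago4.
- If you cannot run the shRNAs, leave the list unfiltered and record only that Ago2 is unnecessary in these cells.

Reports of this behavior conflict, and it may be absent from your line. Include the original siRNA in the same run to find out.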